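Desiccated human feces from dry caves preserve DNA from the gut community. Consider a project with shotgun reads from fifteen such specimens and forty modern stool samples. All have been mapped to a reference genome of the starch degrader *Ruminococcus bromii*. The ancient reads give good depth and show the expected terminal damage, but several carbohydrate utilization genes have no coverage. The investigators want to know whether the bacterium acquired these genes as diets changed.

Reporting gene acquisition now could turn a difference between two species into the history of one. Reads from an unrepresented organism align to its closest available relative, and damage supports only their age. In ancient dental calculus, *Candidatus* Tannerella abscondita aligns to *T. forsythia* in this way, and its lack of prtH and forsylisin gives the false impression that virulence came later. Identity must therefore be settled first.

Assemble each specimen de novo and bin its contigs into genomes. Retain bins that are at least 50% complete and under 10% contaminated, favoring those that reach 90% and 5%. Add isolates and ancient and modern metagenome-assembled genomes from across the genus, including unnamed ones.

The decisive step is to cluster this collection at 95% average nucleotide identity (ANI), for example with dRep. Verify that each cluster forms a clade in trees of both universal and species-derived markers. Be skeptical of poor singletons, and consider joining clusters at 93–95% ANI if the trees do not separate them. Display completeness and contamination beside the tips to expose grouping by quality.

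Now select one reference per cluster and map against all of them together. Flag mixed specimens, keep a separate SNP alignment for each species, and regard unassembled specimens as provisionally identified. Revisit any with excess SNPs or a shared set of missing genes.

Finally, annotate all genomes identically, build a pangenome, and compare gene frequencies through time within each species. If the dietary trend disappears, it reflected which species were sampled. Finding the genes in relatives from other hosts favors loss over recent gain. Confirm absences with reads, because repeats assemble poorly, and remember that genes near 35% GC can drop out of ancient data under either approach. Missing genes alone never identify a species.

How often this confusion arises outside *Tannerella* is unknown. The clusters will show whether these ancient genomes belong with the reference.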